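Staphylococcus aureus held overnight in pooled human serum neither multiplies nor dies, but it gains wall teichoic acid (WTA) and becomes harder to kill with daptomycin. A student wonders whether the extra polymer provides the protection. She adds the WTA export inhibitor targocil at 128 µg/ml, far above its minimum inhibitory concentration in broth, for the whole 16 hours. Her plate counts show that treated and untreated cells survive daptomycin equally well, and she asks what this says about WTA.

Cells that are not dividing give the same counts whether or not a synthesis inhibitor is working. In serum, D-alanylated WTA can still rise under this dose of targocil, so her result says little about WTA. Inhibitors of the first enzyme, TarO, can prevent the rise.

She should repeat the incubation with tarocin A1 at 64 µg/ml and, separately, tunicamycin at 128 µg/ml, alongside targocil, serum-only and exponential broth cultures. Both TarO inhibitors are needed because tunicamycin can also inhibit peptidoglycan synthesis. After confirming viability, she should extract WTA from equal cell numbers, quantify it on native polyacrylamide gels stained with alcian blue, and assay D-alanine enzymatically.

For each readout, the fraction of the rise remaining is (inhibitor − broth)/(serum − broth). Only values near zero make the killing assay interpretable, and every group must be challenged in serum. Peptidoglycan also accumulates and protects, so it needs measuring too.

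The difference between these drugs is unexplained and rests on one strain background, which is why she must check her own.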